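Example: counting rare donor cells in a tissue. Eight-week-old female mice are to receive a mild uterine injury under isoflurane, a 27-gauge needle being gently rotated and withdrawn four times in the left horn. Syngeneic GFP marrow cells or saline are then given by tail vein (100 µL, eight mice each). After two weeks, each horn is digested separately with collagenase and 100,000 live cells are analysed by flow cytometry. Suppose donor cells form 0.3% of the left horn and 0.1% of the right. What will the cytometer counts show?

The expected count is the donor fraction multiplied by the number of live cells analysed. For the left horn, this is 0.003 × 100,000 = 300, and for the right it is 0.001 × 100,000 = 100.

With cells this rare, we should ask whether chance could blur the difference. Counting error is approximately the square root of the count, giving standard deviations of about 17 and 10 events. Both are small beside a gap of 200. Mice will probably vary more than this, but each supplies its own comparison horn, and there are eight pairs.

Uterine macrophages and eosinophils can also autofluoresce, particularly after injury. The saline mice have the same injury, so their horns show where to place the GFP gate, and a typical bright GFP signal separates well from that background.

The cytometer should therefore show about 300 GFP-positive cells in the injured left horn and about 100 in the right, a roughly threefold enrichment, with few or none in either horn of the saline mice.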